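Attaching something large to a protein can weaken its dealings with partners while leaving routine checks normal. The A2A adenosine receptor, given a bulky tag on its cytoplasmic tail, still binds a blocking drug properly. However, it needs far more activating drug to signal, probably because the tag obstructs the G protein that relays the message. Its dose curve thus misrepresents the untagged receptor.

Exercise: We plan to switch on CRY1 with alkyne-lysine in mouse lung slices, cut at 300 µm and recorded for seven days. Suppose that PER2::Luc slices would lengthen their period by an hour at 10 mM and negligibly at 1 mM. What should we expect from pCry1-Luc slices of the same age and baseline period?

Solution: This dose curve also belongs to a tagged protein. Luciferase is fused to PER2 and may hamper its interaction with CRY1, much as the receptor's tag probably hampers coupling. The pCry1-Luc reporter leaves PER2 untouched, so copying the numbers risks underestimating its response.

The direction and size must come from experience with clocks. In suprachiasmatic tissue, pCry1-Luc gives up to roughly double the lengthening at high doses, and responds clearly at a dose that appears inactive in PER2::Luc. Tentatively predict up to two hours at 10 mM and some lengthening at 1 mM. Since lung may differ, test that prediction with vehicle, 1, 5 and 10 mM in both lines, using a single virus batch.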